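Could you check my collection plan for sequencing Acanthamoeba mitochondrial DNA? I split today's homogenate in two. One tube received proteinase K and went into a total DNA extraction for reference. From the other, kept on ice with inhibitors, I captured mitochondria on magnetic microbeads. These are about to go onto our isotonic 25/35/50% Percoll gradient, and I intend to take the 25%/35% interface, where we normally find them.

Collecting at the familiar interface is standard, but it can miss mitochondria that were exposed to protease before loading. These can settle intact at 35%/50%, probably because digestion releases attached light membranes.

Your proteinase K went only into the reference tube, so the mitochondria you are loading have never met it. The beads will not change their interface. Go ahead and withdraw about 2 mL at 25%/35%, dilute with 12 mL of isotonic buffer, pellet at 15,000 g for 10 minutes, and extract the DNA.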